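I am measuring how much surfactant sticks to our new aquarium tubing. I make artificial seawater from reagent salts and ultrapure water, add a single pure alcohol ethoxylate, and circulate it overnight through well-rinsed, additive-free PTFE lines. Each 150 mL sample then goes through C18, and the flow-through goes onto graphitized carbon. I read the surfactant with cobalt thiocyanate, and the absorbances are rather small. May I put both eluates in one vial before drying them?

Yes, combine them. Pooling causes trouble when a sample contains different surfactant classes, because the cartridges partly separate compounds that interfere in dye assays. Anionics mask cationics, and cationics inflate the cobalt thiocyanate response. Such samples need each extract assayed individually.

Your water contains just one surfactant, a nonionic, so neither interference can arise. Both sorbents retain nonionics, and gathering the two portions into one small volume will help your weak signal.

Elute each cartridge with 8 mL of acetonitrile into the same vial, dry under nitrogen and redissolve in a measured volume of ultrapure water, V_extract. Assay 1.5 mL against standards of your own ethoxylate, with a procedural blank pooled the same way. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond the standards. The water concentration is C × V_extract/V_sample.

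Extract some dosed seawater that never touched the tubing as well, so that extraction losses are not mistaken for sticking.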